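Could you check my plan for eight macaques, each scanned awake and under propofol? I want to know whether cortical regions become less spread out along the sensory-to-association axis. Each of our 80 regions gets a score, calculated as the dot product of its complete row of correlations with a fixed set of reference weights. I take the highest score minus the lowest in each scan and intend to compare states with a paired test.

Your paired test is appropriate. State differences in range can be missed when a coarse matrix is cut to its strongest 10% of connections and passed through a normalized angle kernel before diffusion embedding. That situation calls for planned variation of kernel and density. Your scores are linear projections of complete rows, so neither step occurs and there is nothing of that kind to vary. Keep the reference weights fixed, subtract each animal's awake range from its propofol range, inspect the eight differences, and report their mean, confidence interval and standardized effect size.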